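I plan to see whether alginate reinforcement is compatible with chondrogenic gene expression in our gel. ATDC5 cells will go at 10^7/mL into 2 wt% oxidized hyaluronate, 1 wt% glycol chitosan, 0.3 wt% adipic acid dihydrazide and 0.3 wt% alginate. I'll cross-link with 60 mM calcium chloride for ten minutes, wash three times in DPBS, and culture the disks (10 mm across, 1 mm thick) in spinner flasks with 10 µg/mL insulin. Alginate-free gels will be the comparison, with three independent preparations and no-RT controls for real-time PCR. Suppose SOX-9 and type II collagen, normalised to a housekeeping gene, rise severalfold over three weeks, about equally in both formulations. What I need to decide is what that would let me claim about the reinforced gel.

Equal expression would say little about reinforcement if the alginate network disappeared at the outset. Sodium and phosphate in DPBS can draw calcium out of alginate, but brief washes mainly remove free calcium, and dismantling the network generally takes longer soaking or a chelator. The disks then sit in medium containing roughly 1 to 2 mM calcium, which helps maintain the cross-links, with the alginate entangled in the hyaluronate and chitosan network. Some softening is likely, but that is part of how this formulation normally behaves and leaves the comparison meaningful.

Both groups share the insulin, cell density and stirred culture, and a severalfold rise gives room to see substantial inhibition. Three preparations could miss a modest difference, and the induction itself cannot be credited to alginate, since it occurs equally without it.

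I could claim that adding 0.3 wt% calcium-cross-linked alginate is compatible with chondrogenic gene expression in insulin-treated ATDC5 cells, with SOX-9 and type II collagen rising over three weeks about as much as in the alginate-free gel.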